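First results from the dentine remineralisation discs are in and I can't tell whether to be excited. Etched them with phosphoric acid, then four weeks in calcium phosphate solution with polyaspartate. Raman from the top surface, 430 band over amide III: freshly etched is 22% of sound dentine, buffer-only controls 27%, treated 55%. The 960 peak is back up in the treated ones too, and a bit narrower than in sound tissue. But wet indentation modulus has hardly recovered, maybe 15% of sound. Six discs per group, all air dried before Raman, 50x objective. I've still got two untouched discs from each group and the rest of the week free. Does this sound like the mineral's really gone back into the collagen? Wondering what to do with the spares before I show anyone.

It looks like you've gained mineral, but this doesn't yet show that it's inside the collagen. My best bet is apatite on the surface, in the tubules or between fibrils. That would raise the Raman ratio without restoring wet stiffness, and the narrower 960 peak fits larger, better ordered crystals growing outside fibrils. The more hopeful possibility is partial remineralisation from the base of the lesion, with a soft top layer still dominating the indentation.

Don't read 55% as mineral recovered, either. Collagen contributes around 430, and the laser can reach sound dentine beneath the etched layer, especially once drying has collapsed it. Look at your freshly etched spectra: little or no 960 means the 22% is mostly collagen, while a clear peak means residual or underlying mineral. Check them too for a matrix shoulder at about 380 to 410 cm⁻¹, which dentine probably shares with bone, and neither count it as mineral nor anchor your baseline on it. Subtract a fully demineralised dentine spectrum scaled on amide III, and compare treated discs with the buffer controls.

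I'd use the spares for cross-sections, starting with one per group and keeping the second until the preparation works. Split each through the treated face and keep one half wet. Gently polish that cut face, then run three or so Raman lines from the surface into sound dentine at 1 µm steps, tracking mineral/matrix and 960 width. Add wet indents alongside if the layer is thick enough. An acid etch may be only a few microns deep, in which case you'll need AFM indentation.

Take the other half through graded ethanol and HMDS for SEM of the fracture face. A crust or plugged tubules over mineral-poor collagen means deposition. Mineral and stiffness rising together within the lesion would be worth getting excited about, and would justify a longer treatment. Save a sliver for TEM with electron diffraction, which is the direct test for aligned crystals inside fibrils.

For now, show it as increased mineral signal with little mechanical recovery, plotting all six discs per group.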